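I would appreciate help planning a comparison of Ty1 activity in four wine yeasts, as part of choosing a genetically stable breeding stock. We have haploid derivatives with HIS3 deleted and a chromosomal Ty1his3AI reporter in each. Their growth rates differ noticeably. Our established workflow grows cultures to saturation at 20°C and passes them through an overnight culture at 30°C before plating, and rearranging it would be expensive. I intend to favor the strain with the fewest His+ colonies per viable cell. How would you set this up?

A His+ colony appears when a spliced reporter transcript is copied into DNA, supplies a working HIS3 gene, and ends up in a cell that grows on your plate. The fraction of such colonies is a cumulative record only if the marker is stably inherited and marked cells grow and plate as well as their neighbors.

That cannot be taken for granted. In BY laboratory strains with one chromosomal element, apparent rates can be roughly sixfold lower in early stationary phase than in mid-exponential phase. Their density-fractionated stationary cells can also show a substantially lower His+ fraction after overnight regrowth at 30°C. The reason is unknown, and your wine strains may behave differently. The risk is that you would select a strain for losing its signal most readily.

Because changing your workflow is costly, check it first.

1. Choose a reference strain and one leading candidate. Start replicate cultures at 5,000 cells/mL in rich medium at 20°C.
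2. Sample in mid-exponential phase at similar densities, giving the slower strain longer. Two days is a laboratory-strain guide, so follow your own cell counts.
3. Immediately plate for His+ and viable colonies, using enough volume to allow for the thinner cultures.
4. Sample the same cultures at saturation and plate directly again.
5. Regrow the saturated cultures overnight at 30°C and plate a third time.
6. Calculate His+ colonies per viable cell for every sample, noting its phase and doublings. Even if the exponential values are highest, do not present them as true insertion rates.

If the frequencies stay level or rise as expected, keep your workflow. If they drop by the same factor in both strains, keep the relative comparisons and fix the harvest stage and outgrowth conditions for all four. If they drop by different factors, report the phases separately and rank all four strains using mid-exponential cultures plated directly after matched doublings.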